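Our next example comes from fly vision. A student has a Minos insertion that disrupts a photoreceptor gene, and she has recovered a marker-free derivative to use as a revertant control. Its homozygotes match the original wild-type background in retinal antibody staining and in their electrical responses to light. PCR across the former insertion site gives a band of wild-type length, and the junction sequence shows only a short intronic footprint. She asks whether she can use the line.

Bands like hers arise when the element leaves and the cell repairs the break with little change in length. They can mislead when size is the only evidence, because a small or distant lesion may abolish expression while sparing every exon. You would then stain for protein before trusting the line. But she has already measured both protein and function in homozygotes, and both are normal. Her gene is working, so the usual reading stands. She should label the stock a revertant and use it, without complementation crosses or whole-locus sequencing.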